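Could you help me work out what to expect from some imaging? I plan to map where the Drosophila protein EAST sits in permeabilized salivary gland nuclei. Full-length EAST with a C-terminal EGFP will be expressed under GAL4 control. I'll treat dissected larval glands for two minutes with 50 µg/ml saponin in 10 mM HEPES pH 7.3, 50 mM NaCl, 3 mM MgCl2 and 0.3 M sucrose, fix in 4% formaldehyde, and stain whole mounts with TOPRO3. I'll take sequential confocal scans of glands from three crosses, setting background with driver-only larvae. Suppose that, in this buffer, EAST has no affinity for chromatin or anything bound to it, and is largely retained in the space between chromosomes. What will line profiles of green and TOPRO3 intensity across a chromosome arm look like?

The green signal reports the whole fusion, so the first thing to consider is whether EGFP could stick to chromosomes once saponin lets the soluble contents out. Your driver-only glands contain no tag and would not correct for that. To change the profile, though, the tag would have to concentrate the fusion on chromatin enough to rival the retained pool around it. EGFP is a compact, mildly acidic protein with no appreciable DNA affinity, and 50 mM NaCl with magnesium is unlikely to give it one. Free GFP tends to wash out of permeabilized cells, so I would dismiss this.

The other difference is optical. Driver-only glands account for autofluorescence, but lack the bright surroundings that spill out-of-focus green light into an arm, so that haze will survive subtraction. Polytene arms are roughly 3 µm or more across, against an axial resolution of roughly 1 µm with a high-aperture objective. Haze should therefore make a trough shallower without erasing it, provided you section through the middle of the arm.

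Expect complementary profiles. Green will be high in the space beside the arm, fall as TOPRO3 rises, stay low across the chromosome and recover on the far side. TOPRO3 will form a broad peak whose height depends on whether you cross a band or an interband, with no matching green peak. The green minimum will probably sit somewhat above driver-only background, which would not indicate binding. In the images, the chromosomes should look like dark channels through a green nucleus.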